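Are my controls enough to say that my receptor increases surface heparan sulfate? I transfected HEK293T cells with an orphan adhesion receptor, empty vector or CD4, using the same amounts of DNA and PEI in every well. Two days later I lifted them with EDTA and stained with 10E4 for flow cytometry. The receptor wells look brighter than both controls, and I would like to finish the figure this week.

**Best answer:** Not yet. PEI binds heparan sulfate proteoglycans and drives their uptake, so both controls may be depleted. A receptor that merely slows that loss would look brighter, even at identical doses.

Run all three plasmids with Lipofectamine alongside PEI, and add untreated cells. Check that Lipofectamine plus empty vector stains like untreated cells and that receptor surface expression is similar with both reagents. If the receptor exceeds controls and untreated cells with both, your claim is supported. If it only lifts the PEI signal toward untreated levels, report PEI-dependent protection as the likely explanation.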